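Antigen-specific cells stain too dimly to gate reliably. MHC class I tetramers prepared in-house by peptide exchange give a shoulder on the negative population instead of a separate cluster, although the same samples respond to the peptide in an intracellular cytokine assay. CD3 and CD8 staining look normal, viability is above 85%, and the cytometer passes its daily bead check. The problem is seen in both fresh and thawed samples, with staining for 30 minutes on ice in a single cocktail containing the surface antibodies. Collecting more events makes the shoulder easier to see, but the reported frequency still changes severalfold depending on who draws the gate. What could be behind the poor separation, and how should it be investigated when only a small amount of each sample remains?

The likeliest causes are incomplete peptide exchange and low-affinity TCRs, which can trigger cytokine production yet bind tetramer poorly. Anti-CD8 in the cocktail may add to this, since some clones hinder binding.

Check the reagent first, as that costs no sample. Run a folded-MHC ELISA on the exchange alongside known binder and no-peptide controls, and stain a T cell line of known specificity with a control tetramer exchanged in parallel. Poor rescue calls for fresh peptide at a higher concentration, a conventional refold or an anchor-improved variant. If you exchange using the chaperone TAPBPR, loading can be slow, particularly on H-2Dd, so allow overnight at 4°C with a tenfold molar excess of peptide and check by SDS-PAGE that the washed tetramer is free of TAPBPR. Good rescue with dim control staining suggests poor biotinylation or excess streptavidin. Also confirm that the cytokine response comes from CD8 cells and that the minimal epitope and allele match your tetramer.

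Then split one sample between the current protocol and an improved one. Pretreat with 50 nM dasatinib for 30 minutes at 37°C, stain with titrated PE or APC tetramer alone for 20 to 30 minutes at room temperature, wash, and add an unconjugated anti-fluorochrome antibody at 10 µg/mL, followed by surface antibodies on ice. A distinct cluster implicates avidity or staining conditions.

Set one shared gate using an irrelevant exchanged tetramer, with a dump channel. Staining with the same specificity in two colours makes gating much less subjective.

If the shoulder persists, try dextramers, or expand an aliquot with peptide for 10 to 14 days to optimise on, remembering that expansion loses the original frequency.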